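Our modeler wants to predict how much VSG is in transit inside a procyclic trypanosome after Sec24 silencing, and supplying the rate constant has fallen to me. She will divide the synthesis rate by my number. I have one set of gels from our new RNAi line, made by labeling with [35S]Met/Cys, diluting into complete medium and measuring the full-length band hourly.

Hourly samples cannot tell me when labeling stopped. Some lines of this type go on incorporating for as long as 30 minutes after dilution. That would conceal precursor loss, shrink my rate constant and inflate her predicted pool.

The effect is thinly documented and not universal, so I will first follow cell-associated plus shed VSG closely over that half hour. Unless the sum holds steady, I will repeat the experiment with cycloheximide waiting in the warm chase medium, for control and silenced cells alike. She gets her number after that.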